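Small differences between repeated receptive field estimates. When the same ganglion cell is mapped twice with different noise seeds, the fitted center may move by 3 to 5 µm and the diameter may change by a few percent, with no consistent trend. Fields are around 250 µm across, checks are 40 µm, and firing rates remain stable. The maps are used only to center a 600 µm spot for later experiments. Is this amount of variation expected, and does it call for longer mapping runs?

Yes, that variation is expected, and you don't need longer runs. A shift of 3 to 5 µm is about a tenth of a check and at most 2% of the field diameter. Each noise seed gives a different finite sample of spikes, so the fitted center and size will scatter a little. Stable firing and the lack of a trend give you no reason to suspect drift or rundown.

It also makes no practical difference to your experiment. A 600 µm spot extends about 175 µm beyond a 250 µm field on every side, and a 5 µm error leaves 170 µm on the nearer side. The center remains fully covered, with almost the same surround stimulation. Halving the scatter would take roughly four times as much mapping, and that time is better spent on the experiment itself.

Keep your current protocol and use a single map per cell. If you already have two, average the centers. Remap only if the tissue moves or the response changes noticeably. Extra precision would become worthwhile if you later used very small spots or annuli that closely border the center.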